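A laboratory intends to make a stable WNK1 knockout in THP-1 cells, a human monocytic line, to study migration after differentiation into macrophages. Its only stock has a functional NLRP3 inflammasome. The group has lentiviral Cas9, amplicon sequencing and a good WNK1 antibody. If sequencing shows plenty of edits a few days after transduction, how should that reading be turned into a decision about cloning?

An early reading measures editing, whereas clone yield also depends on what happens afterward. Let p be the initial fraction of null cells, and let w be their net expansion relative to other cells. Their later share is

pw / (pw + 1 − p).

If w is near zero, even a large p gives almost no nulls.

In immortalized mouse bone marrow macrophages edited with lentiviral Cas9, an intact NLRP3 inflammasome prevents recovery of Wnk1-null clones, and removing NLRP3, ASC or caspase-1 restores it. The nulls probably undergo pyroptosis, but the formula applies equally if they merely stop expanding. In human THP-1 cells, this barrier is a risk to check. A suitable deficient parent would be the simple choice if one were on hand.

Separating p from w requires readings over time and a control for delivery, which leads to these steps.

1. Edit one pool at WNK1 and a separate pool at a neutral locus under the same conditions.
2. Sequence both around days 3, 10 and 21, and immunoblot for WNK1.
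3. For each sample, divide frameshift reads by total aligned reads. Heterozygous cells also contribute frameshifts, so this fraction need not reach zero when nulls disappear. That is why the blot matters.
4. Compare the two time courses. If both loci edit poorly, fix delivery and repeat.
5. If only WNK1 frameshifts are scarce or falling, first try a matched parent lacking NLRP3, ASC or caspase-1, making one if necessary. Repeat the time course to see whether it rescues them. Such a parent can give about one null in five clones, although that figure comes from mouse cells.
6. If there is no rescue, delete the gene acutely, just before the migration assay.

Commit to cloning the existing stock only if WNK1 frameshifts stay abundant and the protein stays depleted.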